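"No killing, so no cutting" is the tempting misreading of a nuclease test in fission yeast. When the target lies near an expendable chromosome tip, cells lose the tip, build a replacement by recombination and carry on. Moving the target between essential genes lets the same enzyme show its strength.

My other reading concerns mouse hunger neurons. An engineered Gs-coupled receptor can promote feeding for days while the customary activation stain, c-fos, stays flat for unknown reasons. Staining for phosphorylated CREB shows that the receptor works. These cases share no known mechanism, but both judge a working molecule by an outcome that it needn't produce.

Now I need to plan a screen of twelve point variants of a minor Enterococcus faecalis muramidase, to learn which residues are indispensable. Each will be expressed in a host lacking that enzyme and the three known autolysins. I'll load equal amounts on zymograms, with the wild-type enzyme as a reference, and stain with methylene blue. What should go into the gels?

My outcome is a hole in the embedded wall, which a working enzyme needn't produce either. Normal walls probably tolerate limited cleavage because they are so heavily cross-linked, so active variants could look dead and their altered residues indispensable. The yeast remedy fits better than changing stains: I should offer a target on which cuts have visible consequences.

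Even a wild-type muramidase can be invisible on parental E. faecalis walls while clearing autoclaved cells of the less cross-linked ΔponA ΔpbpF ΔpbpZ mutant. I'll use that mutant in our background, as another strain may be a poorer substrate, harvesting at OD600 about 0.3 and casting at 0.2% weight/volume. Acid stripping can abolish or increase digestion, so I'll run stripped and unstripped cells in parallel, with parental controls. I'll compare band strengths at about 36 hours, and give duplicate gels 72 before calling any variant undetectable.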